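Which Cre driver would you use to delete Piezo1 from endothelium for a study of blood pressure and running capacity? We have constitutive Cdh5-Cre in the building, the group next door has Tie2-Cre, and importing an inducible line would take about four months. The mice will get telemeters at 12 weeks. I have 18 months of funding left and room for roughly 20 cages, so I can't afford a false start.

I'd import the inducible line, specifically Ralf Adams's Cdh5(PAC)-CreERT2. Piezo1 is needed for vascular development, so constitutive deletion risks embryonic death or survivors with abnormal vessels. Both local drivers also delete in blood cells, where Piezo1 controls red cell volume, which could confound running capacity. Constitutive Cdh5-Cre (at least JAX 033055) can also recombine in dorsal root and nodose sensory neurons. Piezo1 helps nodose baroreceptors sense pressure, so a blood pressure phenotype could be partly neuronal. Adult induction should spare these neurons, since their Cdh5 activity is probably embryonic.

- Start the import now and expand the floxed colony while you wait. Ask whether a donor lab has the driver already on floxed Piezo1, which would save two generations.
- Allow months 4 to 10 for two crosses, then breed Cre-positive homozygous floxed males to homozygous floxed females. That puts telemetry around months 14 to 15, so use second-cross animals for a pilot.
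- Reserve about eight cages for breeding and twelve for experiments, aiming for 8 to 10 mice per genotype in staggered batches.
- Give tamoxifen at 75 mg/kg intraperitoneally for five days at 8 weeks, including to Cre-negative littermates. Confirm deletion in sorted lung endothelium, and add a small tamoxifen-treated Cre-only group if space allows. In the pilot, check by in situ hybridization that nodose and dorsal root neurons retain the floxed exons.
- Allow 10 to 14 days after implantation, then record at least 72 hours of baseline. Record during exercise too, since resting pressure may be normal. Test running before surgery as well, because telemeters can reduce performance.

If the import falls through, Pdgfb-iCreERT2 is a reasonable substitute, though you should check deletion in arteries and megakaryocytes.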